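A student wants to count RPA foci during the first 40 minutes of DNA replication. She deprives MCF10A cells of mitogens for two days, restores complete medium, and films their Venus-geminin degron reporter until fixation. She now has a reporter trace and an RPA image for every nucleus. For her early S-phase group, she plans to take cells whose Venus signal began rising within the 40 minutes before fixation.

These cells are in their first cycle after starvation, when detectable replication trails reporter onset by roughly an hour.

**1. What would her group actually contain?**

It would mostly contain cells that have inactivated APC/C-Cdh1 but would still show background EdU. Onset approximates S-phase entry in cycling cells, but here it comes too soon.

**2. How can she find the right window?**

She should film released and cycling wells, pulse EdU for 10–15 minutes, and fix immediately. Using her existing onset detector, she bins cells by time since onset, with over 50 per 20-minute bin. The delay, d, is when median EdU rises lastingly above that of reporter-low G1 cells, and it should be near zero in cycling wells. She then selects cells between d and d + 40 minutes past onset.

**3. What if she cannot calibrate yet?**

She can provisionally select cells 60–100 minutes past onset and state the assumption. The hour is a population estimate resting on limited evidence, so some cells will be misclassified.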